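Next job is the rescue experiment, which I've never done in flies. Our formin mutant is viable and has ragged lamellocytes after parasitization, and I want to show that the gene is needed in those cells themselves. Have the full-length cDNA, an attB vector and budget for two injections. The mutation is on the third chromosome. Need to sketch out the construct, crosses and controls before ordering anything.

I'll express the cDNA in mutant lamellocytes.

1. I'll make untagged and GFP-tagged UAS constructs, sequence them and inject both at attP40 on the second chromosome. Untagged is my main test, since tags can disrupt formins.
2. I'll build UAS-formin; mutant/TM6B and driver; mutant/TM6B stocks, first checking the driver's chromosome in case I need recombinants. I'll use Tep4-Gal4 (Bloomington 76750), which starts in progenitors and stays strong in lamellocytes.
3. I'll cross these at 25°C and parasitize, then bleed non-Tubby larvae after 48 hours and score phalloidin-stained cells blind, in three replicates.
4. My controls will be wild type, mutant, mutant with each transgene alone, and overexpression in wild type. A deficiency in one stock would exclude recessive second-site mutations.

To exclude rescue through progenitors, I'll also try the later MSNF9-Gal4. If both fail, I'll try the broader He-Gal4. Rescue shows that expression there suffices, so I'll add RNAi with Tep4-Gal4 to test requirement.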